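When a negative control contains real activity, normalising to it erases part of the answer. The exon junction complex, for instance, is left on RNA by splicing, so messages without introns seem ideal blanks in an antibody pull-down. But some of its subunits bind those messages weakly as well. Dividing by their signal understates binding, and modest targets look unbound.

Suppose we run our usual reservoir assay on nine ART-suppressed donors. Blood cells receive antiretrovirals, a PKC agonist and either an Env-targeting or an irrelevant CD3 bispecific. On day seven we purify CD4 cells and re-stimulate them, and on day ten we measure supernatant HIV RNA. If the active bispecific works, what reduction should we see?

Here again the denominator is assumed to be neutral, and any activity in it will vanish from the ratio. The agonist-treated control stands where the intronless message stood. Agonist alone lowers re-stimulated RNA in some donors, by an unknown mechanism, and they may show no further benefit. Expect a mixture of reductions and apparent failures. If half cannot show an effect, as limited evidence suggests is possible, pooling roughly halves the mean log reduction.

A poor pull-down blank can be replaced, but our control is needed to isolate the bispecific's contribution, so supplement it:

1. Add vehicle and agonist-only replicates for every donor, and re-stimulate equal viable numbers from all arms.
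2. Before viewing the active arm, apply a preset rule flagging agonist-only drops greater than replicate variation.
3. Check that the irrelevant-bispecific arm resembles agonist alone and lies well above the quantification limit.
4. Calculate 100 × (1 − active/control) from replicate medians.
5. Present all donors, pooled and grouped by flag, marking flagged null results as inconclusive.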